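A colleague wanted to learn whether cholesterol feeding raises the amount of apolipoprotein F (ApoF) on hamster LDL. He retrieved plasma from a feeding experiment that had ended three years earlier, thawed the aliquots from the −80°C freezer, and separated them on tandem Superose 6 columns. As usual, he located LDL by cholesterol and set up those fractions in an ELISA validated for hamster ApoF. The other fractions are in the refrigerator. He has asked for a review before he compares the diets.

The three years in the freezer are what stand out. In human plasma kept that way, most LDL-bound ApoF eventually dissociates and appears near 96 kDa. If hamster ApoF does likewise, his plate will measure only a remnant and could miss a real dietary effect.

He should assay the remaining fractions, from before LDL until after albumin, and calibrate the columns with size standards. After placing boundaries at the ApoF valleys, he should total concentration times volume for each peak. The estimate he needs is **the LDL peak plus the released peak, divided by the plasma volume loaded**. The HDL-associated pool, which runs at 470 kDa in humans and appears stable, is not included.

The human evidence is thin, and it does not establish what happens in hamsters. Before using the sum, he should run fresh plasma from animals on each diet. The small peak should be absent, and the HDL-associated share should resemble that in the old samples. If so, he can compare the diets using values labeled as reconstructed.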